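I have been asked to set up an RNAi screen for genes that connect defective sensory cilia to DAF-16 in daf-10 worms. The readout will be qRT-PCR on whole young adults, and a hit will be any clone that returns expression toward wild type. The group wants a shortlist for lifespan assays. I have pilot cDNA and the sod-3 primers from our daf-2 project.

I need a signal that a clone could reverse, and sod-3 will probably already be at wild-type levels. In daf-10 young adults, the DAF-16-like response is mostly a fall in repressed targets. I will pilot dod-24, dod-17 and C32H11.4, average their −ΔΔCt apart from induced genes, and screen for recovery relative to wild type on the same clone. Their other regulators call for controls, so I will first confirm the fall on RNAi bacteria and test it in daf-16 and daf-12 null backgrounds. It must shrink significantly without daf-16.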